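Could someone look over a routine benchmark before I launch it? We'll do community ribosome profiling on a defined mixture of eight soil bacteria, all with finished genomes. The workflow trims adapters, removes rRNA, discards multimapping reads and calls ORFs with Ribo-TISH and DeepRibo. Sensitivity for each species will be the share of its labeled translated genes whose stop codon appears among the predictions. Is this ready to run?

The read processing is ordinary, but look at the last step, where an identifier stands in for the thing identified. That works only when the identifier is unique to the right answer. If many incomplete answers bear it too, they all get marked correct.

A stop codon belongs to every in-frame ORF that begins inside its gene, down to the tiniest. In single-species bacterial data, such nested fragments make up most of what Ribo-TISH reports, while DeepRibo tends to give full-length ORFs. I'd expect that to carry over to a mixture, though you'll need to measure by how much. Your table would then overrate Ribo-TISH and conceal a major difference between the callers.

Fix the scoring before launch, because seeing a gene's stop among the predictions doesn't tell you that the gene was predicted. Export labels and calls as coding-region BED files. For each species and caller, use `bedtools intersect -u -s -f 0.7 -r`, with the labels as `-a`. The 70% requirement excludes fragments, and making it reciprocal excludes overlong calls. If frame matters to you, demand the shared stop as well.

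Add runs at `-f 0.01` and `-f 0.9`, so that every row has three sensitivities, with 70% as the headline. Wherever a row collapses as the threshold rises, load the genes that drop out into a browser and check for short internal calls.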